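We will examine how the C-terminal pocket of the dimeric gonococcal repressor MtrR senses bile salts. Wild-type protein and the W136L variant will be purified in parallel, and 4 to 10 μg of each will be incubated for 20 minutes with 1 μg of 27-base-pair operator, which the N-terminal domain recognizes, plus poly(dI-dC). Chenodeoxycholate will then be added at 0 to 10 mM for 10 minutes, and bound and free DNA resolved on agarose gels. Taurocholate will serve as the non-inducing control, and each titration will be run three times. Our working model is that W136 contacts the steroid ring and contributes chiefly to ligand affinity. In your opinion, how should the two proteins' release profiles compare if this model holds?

A release assay requires the variant to bind operator in the first place, so a general loss of DNA binding would make its profile meaningless. That is unlikely here. W136L is a single hydrophobic replacement in the ligand pocket, away from the N-terminal recognition helices. The conditions are also forgiving: 1 μg of operator is roughly 55 pmol, against roughly 80 to 200 pmol of dimer, giving micromolar concentrations in a typical reaction. A modest loss of DNA affinity would still leave a clear shift, and the lane without chenodeoxycholate shows the starting complex directly.

If W136 mainly supplies binding energy by packing against the steroid, leucine's smaller surface should weaken that contact while leaving the allosteric mechanism intact. More bile salt would then be needed to occupy the pocket, but an occupied repressor would still let go. Compare the proteins at equal amounts, plotting bound fraction relative to each protein's own zero lane across the three titrations.

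Under your model, both proteins should start with similar shifts, and taurocholate should leave both complexes largely intact. Wild type should release the operator progressively as chenodeoxycholate rises. **The W136L curve should be shifted to higher concentrations**, retaining more complex at intermediate doses and approaching full release only if 10 mM is enough to overcome its weaker affinity.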